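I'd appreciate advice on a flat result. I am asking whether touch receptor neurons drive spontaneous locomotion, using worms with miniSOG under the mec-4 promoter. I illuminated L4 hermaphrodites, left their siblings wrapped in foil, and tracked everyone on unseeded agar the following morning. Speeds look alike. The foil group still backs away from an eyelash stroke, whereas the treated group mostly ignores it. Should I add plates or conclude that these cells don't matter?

First find out whether your foil group crawls normally. The transgene can slow worms that never saw blue light, even if they still respond to touch, and extra plates cannot repair an impaired control. Not every lab sees this, so test your strain.

Switch to seeded plates, because bare agar greatly weakens the phenotype. Leave hermaphrodites undisturbed for 30 minutes, then film for 15. Run carriers and matched transgene-free worms, each with and without illumination, and add a mec-4 loss-of-function mutant.

Start by subtracting the speed of foil-wrapped noncarriers from that of foil-wrapped carriers. Next, take the light-minus-foil difference in carriers and subtract the same difference in noncarriers to isolate what ablation adds. Calculate confidence intervals allowing for plate and day.

If foil-wrapped carriers already lag, your flat result is inconclusive. The insertion or background could be responsible, so try another line, ideally with weaker expression. If only the mutant lags, the null is meaningful. Either way, follow up with acute ACR1 silencing, including controls without retinal and without the channel.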